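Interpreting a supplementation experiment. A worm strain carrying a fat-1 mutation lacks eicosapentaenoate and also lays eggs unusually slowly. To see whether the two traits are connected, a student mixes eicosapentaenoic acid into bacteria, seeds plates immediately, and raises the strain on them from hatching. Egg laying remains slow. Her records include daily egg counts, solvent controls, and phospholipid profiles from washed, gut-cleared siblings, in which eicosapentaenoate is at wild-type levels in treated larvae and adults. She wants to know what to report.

A failed rescue is ambiguous when the supplement may not have reached the animal. This is a particular risk for free fatty acids added to food at seeding, and the usual remedy is to supply the methyl ester. Here, however, the fatty acid has reached normal levels in the worms' own phospholipids. Delivery succeeded, so there is no reason to repeat the work with an ester. The ordinary analysis applies.

1. Confirm the defect by comparing solvent-treated mutants with solvent-treated wild-type animals at the same developmental stage. This gap defines what full rescue would mean.
2. Express the counts as eggs per worm per unit time, and average them within each condition for each independent experiment. Worms sharing a plate should not be treated as independent replicates.
3. Subtract the rate of solvent-treated mutants from that of supplemented mutants within each experiment. Calculate the mean difference and its 95% confidence interval.
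4. Compare that interval with the gap from the first step. A narrow interval around zero rules out substantial rescue. A wide one calls for more replicates, since lipid rescue is sometimes partial.
5. Present the lipid profiles beside the egg counts, so that readers can see that the deficiency was corrected.
6. State the conclusion at the level tested. If the interval is narrow, restoring whole-animal eicosapentaenoate from hatching did not appreciably improve egg laying under these conditions.

The student can then turn to other explanations. Outcrossing the strain or examining an independent fat-1 allele would help show whether a background mutation causes the slow laying. Her negative result is a sound basis for that next step.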